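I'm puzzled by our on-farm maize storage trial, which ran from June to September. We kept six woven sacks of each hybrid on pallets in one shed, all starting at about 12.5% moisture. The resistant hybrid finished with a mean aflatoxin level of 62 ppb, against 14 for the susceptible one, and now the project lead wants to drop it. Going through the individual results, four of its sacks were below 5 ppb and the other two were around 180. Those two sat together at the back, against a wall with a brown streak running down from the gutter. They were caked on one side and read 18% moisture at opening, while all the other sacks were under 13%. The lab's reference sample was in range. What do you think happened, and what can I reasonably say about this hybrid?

Almost certainly the gutter leaked and wetted those two sacks. At 18% moisture in a warm shed, Aspergillus flavus can grow and make toxin even in a resistant hybrid. The caking, position and sound reference sample all point to real spoilage.

I wouldn't drop the hybrid. You can reasonably say: "Four sacks that stayed dry were below 5 ppb, against a mean of 14 for the susceptible hybrid. Two apparently water-damaged sacks reached about 180 ppb." Show all twelve results, with means including and excluding those two. That doesn't establish storage resistance, because no susceptible sack got the same wetting. Also, little toxin forms below 13% moisture, so the difference among dry sacks probably came from the field or from sampling variation. Test any retained starting samples to check.

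Photograph the wall, pour water along the gutter to confirm the leak, and repair it. Keep both spoiled sacks out of food and feed, and wear a dust respirator when handling them.

Next time, pair the hybrids in randomised blocks, a metre from the walls, and check moisture monthly. Measure aflatoxin at the start and end, grinding about 2 kg pooled from ten probes per sack. If your lead needs evidence sooner, compare replicate jars of both hybrids at 18% moisture and 28 to 30°C for two to three weeks.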